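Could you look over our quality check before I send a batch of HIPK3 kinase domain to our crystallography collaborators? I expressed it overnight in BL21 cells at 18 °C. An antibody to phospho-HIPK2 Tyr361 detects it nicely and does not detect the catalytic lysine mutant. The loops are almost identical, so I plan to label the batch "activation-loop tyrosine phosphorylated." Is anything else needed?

Label it "tyrosine autophosphorylated, site not determined" until you have tested the residue itself. The lysine mutant lacks phosphate at all autophosphorylation sites and cannot distinguish among them. Your antibody also detects bacterially made DYRK1A lacking the loop tyrosine, probably through other phosphotyrosines. That evidence is qualitative and does not settle its behavior on HIPK3, so I would check as follows.

First, change the loop tyrosine to phenylalanine and express this construct beside your existing two, all at 18 °C.

Next, blot equal amounts with your antibody, a general phosphotyrosine antibody and an antibody for total recombinant protein. Calculate phospho-signal over total, with the lysine mutant as background. Skip any lane whose total is barely detectable.

Your proposed label is justified if the new mutant loses the HIPK2 antibody signal while still autophosphorylating elsewhere. Persistent signal means the antibody fails the test, and loss of all phosphotyrosine leaves the question open. In either of those cases, have an aliquot mapped by tandem mass spectrometry, since your collaborators will care where the phosphate sits.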